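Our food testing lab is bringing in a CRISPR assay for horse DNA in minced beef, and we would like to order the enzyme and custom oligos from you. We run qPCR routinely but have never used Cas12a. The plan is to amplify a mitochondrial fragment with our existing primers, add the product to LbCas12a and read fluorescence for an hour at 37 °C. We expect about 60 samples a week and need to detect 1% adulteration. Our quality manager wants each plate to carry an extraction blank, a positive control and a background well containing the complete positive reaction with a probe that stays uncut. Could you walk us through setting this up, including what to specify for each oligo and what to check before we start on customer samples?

Your plan should work, provided the amplicon contains a horse-specific site beside a TTTV PAM. If there is no PAM, introduce one through a primer.

1. Order an LbCas12a crRNA with a 20 to 23 nucleotide spacer, placing mismatches to cattle near the PAM.
2. Specify a short, T-rich, single-stranded DNA reporter with 5' FAM and a 3' dark quencher, HPLC purified.
3. For the uncut probe, specify matching length and labels, but locked nucleic acid (LNA) at every position. Phosphorothioate DNA, 2'-O-methyl, partly LNA and plain RNA probes can all be cut, raising your background. Protection may differ between labs, so confirm it stays flat for over an hour in a strong positive reaction.
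4. Start with 50 nM enzyme and 60 nM crRNA in the recommended buffer, preincubated for 10 minutes. Add 250 nM reporter and 2 µL PCR product per 20 µL reaction, and read every minute.
5. Add a no-template PCR control and pure beef to your planned controls. Set the cutoff from about 20 independent beef extracts with the ordinary reporter, since the uncut probe's baseline may differ.
6. Validate with 0.1%, 0.5% and 1% horse by weight, requiring at least 19 of 20 detections at 1%. Check donkey, pork, lamb and poultry for cross-reactivity.

Treat this as a screen and confirm positives quantitatively, because traces can saturate endpoint PCR. Open amplified tubes well away from your extraction and qPCR setup areas.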